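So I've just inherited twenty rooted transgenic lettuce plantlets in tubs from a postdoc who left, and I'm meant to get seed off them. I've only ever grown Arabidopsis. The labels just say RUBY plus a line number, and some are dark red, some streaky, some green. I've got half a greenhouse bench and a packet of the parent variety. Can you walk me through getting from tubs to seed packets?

Lettuce self-pollinates like Arabidopsis, so expect seed in three to five months. RUBY makes red betalain pigment. Streaky plants may be chimeric or silencing it, and green ones may be silenced, escapes or weak expressers. Keep all twenty if they fit. Depending on the promoter, the darkest can die after potting, or thrive yet set only 0 to 50 seeds, probably through poor pollen. Streaky ones usually seed and can give red offspring.

1. Rinse off the agar and pot into small, labelled pots of moist, free-draining mix.
2. Keep them domed at 20 °C in gentle light for a week, then vent gradually over another. This is the riskiest step, so try a few first.
3. Move to 2 litre pots with 16 hour days at 20 to 25 °C, feeding weekly. Sow a few parent seeds fortnightly, starting now, for comparison and pollen.
4. Stake the bolting stems, slit any tight heads, and watch for aphids.
5. Cover each plant's flower stalk with a mesh bag before flowering, and stay below 30 °C to protect seed set.
6. From the dark reds' first flowers, wipe freshly opened parent flowers over some heads each morning. Tag those, rebag, and let the rest self.
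7. Shake out seed as heads turn fluffy, two to three weeks after flowering, picking tagged heads separately first.
8. Dry for two weeks, packet each plant separately, and refrigerate with silica gel.

Photograph each plant with its label now, and ask your PI for the construct map and containment rules. Later, germinate about 50 seeds per line (fewer if scarce) at 18 to 20 °C, since warmth inhibits germination. Roughly three red to one green suggests a single locus, or one to one after crossing.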